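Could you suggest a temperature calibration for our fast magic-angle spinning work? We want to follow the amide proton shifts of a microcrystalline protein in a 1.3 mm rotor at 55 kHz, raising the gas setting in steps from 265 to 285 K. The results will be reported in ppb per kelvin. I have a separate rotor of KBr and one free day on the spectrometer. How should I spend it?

Spend it reading the KBr in two ways. In a 1.3 mm probe at 700 MHz, around your settings, ⁷⁹Br T1 and shift temperatures can differ by about 10 K. T1 can also give a span half again as large while following the set points convincingly, which would cut your slopes by a third relative to the shift scale. Results differ between labs, so test your probe.

1. Anchor the shift at a known temperature, without using T1.
2. Equilibrate at 265, 275 and 285 K, recording T1 and shift back to back, at slow spinning and at 55 kHz.
3. Repeat the first point to reveal drift.
4. Compare absolute temperatures, then spans.

If both agree closely enough, keep your usual calibration. Otherwise, recheck the referencing and fits, then run neat methanol with identical probe, settings, spinning and gas flow. Its temperature in kelvin is 409.0 − 36.54Δ − 21.85Δ², where Δ is the hydroxyl–methyl separation in ppm.

Work provisionally with the span methanol supports, and report the disagreement. If no two methods agree, publish the range of slopes across all three scales.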